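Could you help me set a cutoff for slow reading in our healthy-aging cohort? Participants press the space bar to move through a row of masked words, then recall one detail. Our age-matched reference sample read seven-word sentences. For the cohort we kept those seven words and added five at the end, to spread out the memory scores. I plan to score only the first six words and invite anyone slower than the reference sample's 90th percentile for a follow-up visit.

That cutoff could miss many slow readers. Extending a sentence can take around a quarter off the time spent on its opening words, despite the heavier memory demand, so scoring only shared words does not make the versions comparable.

1. Collect a fresh age-matched reference sample on the twelve-word version, with the cohort's trial count and questions.
2. Average each person's log reading times over words one to six.
3. Take your 90th percentile from that sample.

Avoid simply rescaling the old cutoff. The speedup's size rests on nonrandomized evidence and may differ in your population.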